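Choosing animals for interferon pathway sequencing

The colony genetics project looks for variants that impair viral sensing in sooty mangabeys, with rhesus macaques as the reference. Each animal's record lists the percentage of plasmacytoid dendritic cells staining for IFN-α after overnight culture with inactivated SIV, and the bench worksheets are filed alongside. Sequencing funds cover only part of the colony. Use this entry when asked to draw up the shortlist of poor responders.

These percentages arise when brefeldin A stops secretion and newly made IFN-α accumulates inside cells. Mangabey induction is strong by 2 hours and subsides earlier than macaque induction. Simply picking the lowest scores may therefore select animals whose burst preceded the block.

1. Look up when brefeldin A went in. Treat low values from late additions, such as 8 hours, as unresolved, because cytokine already released is invisible.
2. Check the interval from bleeding to culture, since a few hours may markedly depress mangabey responses.
3. Retest unresolved animals on immediately processed blood. Give 3 µg/mL inactivated virus, add 10 µg/mL brefeldin A at 2 hours to trap the burst, and harvest at 18 hours. Include unstimulated, microvesicle and 10 µM CL097 controls.
4. Run 4- and 8-hour blocks alongside, because the size of the timing effect is poorly established.
5. Measure IFN-α mRNA in unblocked cultures at 2, 4, 8 and 18 hours. Strong early induction argues against defective sensing.
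6. Shortlist animals only when both early mRNA and early-block staining are weak.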